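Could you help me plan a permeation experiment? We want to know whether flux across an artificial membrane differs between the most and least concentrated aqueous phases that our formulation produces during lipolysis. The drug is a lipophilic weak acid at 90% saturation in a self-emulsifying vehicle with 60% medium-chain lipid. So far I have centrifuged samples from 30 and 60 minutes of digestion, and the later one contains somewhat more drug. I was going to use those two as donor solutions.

Your flux comparison depends on having donors from the true extremes, and both of these probably come from a recovery phase. In formulations like yours, aqueous drug can peak before digestion, because fine droplets remain in the supernatant. It then drops within minutes of enzyme addition as drug enters dense oil and precipitate, and partly returns later. Similar fluxes from two late samples would say little about the full range.

1. Map the time course at your working loading and enzyme activity, sampling during dispersion and at 5, 10, 15, 30 and 60 minutes. Include an earlier point to locate the minimum more closely. The pattern is known from only one acid and its salts, so this check is worthwhile.
2. Draw the high donor immediately before the enzyme goes in.
3. Draw the low donor at the mapped minimum, or at about 5 minutes if you cannot run the pilot. Stop lipase at once, and give the high donor the same inhibitor so that the membranes receive matching treatment.
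4. Reserve some of each whole sample, then centrifuge both donors alike, for instance for 15 minutes at 9,800 g and 37 °C. Keep the pipette clear of the oil lying above the pellet, since it would add drug to your low donor.
5. Measure supernatant and whole-sample concentrations. Percent aqueous is 100 × aqueous / total, with dilution by enzyme and titrant accounted for. Keep the absolute concentrations for interpreting flux and comparing loadings.
6. Before loading the membranes, confirm that the high donor approaches the total and the low donor falls well short. Otherwise, return to the time course, as exchanging labels will not supply the missing extreme.

Then measure flux from both donors under identical conditions. It need not follow aqueous concentration, which counts drug in droplets and micelles as well as free drug.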